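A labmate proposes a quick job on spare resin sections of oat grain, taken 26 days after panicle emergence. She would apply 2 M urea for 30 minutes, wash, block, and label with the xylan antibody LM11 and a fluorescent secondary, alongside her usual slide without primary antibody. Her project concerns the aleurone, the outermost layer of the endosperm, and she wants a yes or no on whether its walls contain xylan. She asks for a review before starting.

The plan is sound. Pretreatment becomes a problem in oat of this age when the question extends inward from the aleurone. In resin sections, the next three to four cell layers give almost no LM11 signal with urea alone, or even after arabinofuranosidase, an enzyme that removes arabinose side groups. They label strongly after 0.05 M NaOH for 90 minutes at room temperature. Anyone mapping those layers needs that step, together with a xylanase digestion to confirm that the new signal comes from xylan. Anyone interpreting empty regions in another cereal or at another stage should first compare pretreatments.

Her question, however, stops at the aleurone. At 26 days, oat aleurone walls label with LM11 in urea-treated sections without either enzyme or alkali. She is asking only whether xylan is there, so a dark strip farther inside has no bearing on her answer, and extra treatments would use up sections without changing it. She should run the protocol as written and report what she sees in the aleurone.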